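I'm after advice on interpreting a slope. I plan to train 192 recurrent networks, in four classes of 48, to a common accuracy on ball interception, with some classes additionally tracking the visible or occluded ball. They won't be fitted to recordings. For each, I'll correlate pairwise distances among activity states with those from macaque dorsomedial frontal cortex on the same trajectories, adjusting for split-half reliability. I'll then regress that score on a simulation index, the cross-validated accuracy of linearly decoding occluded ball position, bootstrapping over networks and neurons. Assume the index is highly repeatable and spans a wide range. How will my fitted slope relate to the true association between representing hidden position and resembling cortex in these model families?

If this slope turned out wrong despite clean checks, I would first suspect error in the predictor, because that flattens a regression and bootstrapping doesn't repair it. The attenuation is roughly the index's reliability, so a value of 0.95 would cost about 5%. With a highly repeatable index spanning a wide range, the loss is small. Noise in the similarity score mainly widens the interval, and the split-half adjustment addresses its shrinkage by recording noise.

Next I would ask whether better performers simply look more like cortex and also decode better. That would need substantial performance differences aligned with the index. Training to a common accuracy leaves little such variation, so I doubt it could create the slope. Nor are the networks fitted to the recordings, so neural noise has no route into the index.

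Finally, I could be misled by the four classes, since a pooled slope may largely reflect differences between their means. But varying the tracking objective is how you generate the range in representation, and your question concerns association in these very families. It would become a problem only if you claimed that the same slope holds within each class or for other architectures. Plotting by class will show where the association lies.

I therefore expect your fitted slope to be a close, approximately unbiased estimate of the true association across these model families, with the right sign and negligible flattening. I would report it with its bootstrap interval and no further correction, as an association that does not by itself establish that cortex simulates the ball.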